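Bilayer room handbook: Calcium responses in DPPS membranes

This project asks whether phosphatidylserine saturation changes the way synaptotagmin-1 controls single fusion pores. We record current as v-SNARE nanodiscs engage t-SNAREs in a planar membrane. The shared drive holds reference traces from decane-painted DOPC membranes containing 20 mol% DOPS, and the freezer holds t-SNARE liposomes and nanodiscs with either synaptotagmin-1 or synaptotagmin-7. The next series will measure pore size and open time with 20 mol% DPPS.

1. **Keep DPPS out of the painting solution.** Its poor solubility in decane can cause failed membranes or seals deficient in DPPS. Neither heat nor chloroform premixing can be trusted to prevent this, and substituting DOPS discards the saturated chains we are studying.
2. **Make a 30 mM suspension in pure water.** For 2 mL, use 37.7 mg DOPC and 9.1 mg DPPS. Water carries the lipid to the aperture without having to dissolve it. Omit cholesterol, since about 25% removes the DPPS barrier to protein insertion.
3. **Add 1 µL of t-SNARE liposomes to 5 µL of suspension.** Use a stock near 400 µM lipid and 400 nM protein. This replaces a later fusion step.
4. **Dry the mixture over the aperture for 60 minutes in a vacuum desiccator.** Lay the cup horizontally so that the droplet stays put.
5. **Mount the cup as soon as it dries.** Fill its interior (trans) with 25 mM HEPES, 10 mM KCl, pH 7.4, to rehydrate the deposit.
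6. **Press firmly on the cup's top.** A little buffer must pass through because dried lipid blocks the hole.
7. **Fill cis and reseal.** Use 25 mM HEPES, 100 mM KCl, then stroke the aperture with a fine brush dipped in plain decane, which helps the hydrated lipid form a bilayer.
8. **Exchange the cis buffer to remove loose material.** Require thinning by capacitance and a quiet baseline before adding nanodiscs. Reduce t-SNARE if multiple pores appear.
9. **Remake the DOPS references by these steps.** Otherwise, preparation changes along with composition.
10. **Test with 0.5 mM free calcium, because sealing does not prove incorporation.** Synaptotagmin-1 pores should enlarge and stabilize in DOPS but not DPPS, where synaptotagmin-7 should remain responsive. Note in your records that composition is inferred and that the membrane contains solvent.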